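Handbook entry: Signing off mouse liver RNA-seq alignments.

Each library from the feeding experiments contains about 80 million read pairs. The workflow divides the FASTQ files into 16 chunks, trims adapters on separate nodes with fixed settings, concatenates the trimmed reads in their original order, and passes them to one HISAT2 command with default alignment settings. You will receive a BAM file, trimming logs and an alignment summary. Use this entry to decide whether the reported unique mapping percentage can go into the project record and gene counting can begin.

Chunking affects unique mapping when separate HISAT2 processes each align part of a library. Each learns fewer splice sites and can miss alternative placements, making some multimapped reads look unique. Our chunks are rejoined before alignment, so one process sees every read and the ordinary sign-off applies.

1. Confirm that all 16 trimming jobs finished. A failed job can silently remove part of the library.
2. Add up the pairs retained in the trimming logs and compare the sum with HISAT2's input total. They should agree exactly, since concatenation neither adds nor removes reads.
3. Check that the two mate files list read names in the same order, because the aligner pairs reads by their position in the files.
4. Compare overall and unique mapping percentages with those of similarly prepared liver libraries. An outlier may indicate contamination, leftover ribosomal RNA or poor read quality.
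5. Record the unique percentage as reported and start counting. The aligner received the same reads that a single trimming job would have supplied, so no extra alignment is needed.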